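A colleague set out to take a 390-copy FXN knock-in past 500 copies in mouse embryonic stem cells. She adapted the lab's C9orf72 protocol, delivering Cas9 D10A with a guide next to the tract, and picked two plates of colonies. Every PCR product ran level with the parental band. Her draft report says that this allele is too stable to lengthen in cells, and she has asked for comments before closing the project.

Calling the allele too stable would mistake a failure of the enzyme for a property of the repeat. D10A only nicks. That promotes expansion at C9orf72, but it can leave an FXN tract unchanged even when a double-strand break would lengthen it.

She should repeat the work with wild-type Cas9, cutting once in unique sequence about 15 bp from the tract. Fear of wholesale collapse need not deter her, since most FXN clones stay the same size. Something like 3% should add 100–240 copies.

I recommend electroporating two million cells with 120 pmol of protein precomplexed with 230 pmol of guide, omitting donor and selection. After two days on feeders, the cells go onto gelatin, and she picks 200–300 colonies at day ten. Parental DNA and untreated subclones provide the PCR baseline. Larger products need long-read confirmation, while blanks may just be primer-site deletions. She should also sequence the flanks for indels and bank cut siblings of unchanged length.

Support for this yield is limited, and it has not held in every lab, so she should check her first plate before committing to the rest.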